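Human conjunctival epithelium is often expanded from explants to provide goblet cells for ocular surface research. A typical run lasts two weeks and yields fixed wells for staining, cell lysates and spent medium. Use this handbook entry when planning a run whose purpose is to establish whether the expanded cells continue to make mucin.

1. Bank RNA and protein from every donor's dispase-isolated epithelium on day 0. Take sister outgrowths, without explants, on days 7 and 14. A final stain alone overstates function, because staining and secretion can persist after transcripts disappear, possibly through leftover stores.

2. Measure MUC5AC by RT-qPCR, giving this result the greatest weight. Subtract the mean Cq of stable references, such as CYC1, ATP5B, RPL13A and TOP1, from the target Cq to obtain ΔCq. At efficiencies near 100%, the fraction retained is 2^−(culture ΔCq − day-0 ΔCq). A negative counts only if the references and day-0 target amplify, since failed reactions also look blank.

3. Run a UEA-1 enzyme-linked lectin assay on lysate and supernatant separately. Match collection intervals and divide by total cell protein so that harvests are comparable. Do not judge by the secreted-to-stored ratio, because both amounts may be falling. The lectin also binds other glycoproteins.

4. Resolve reduced lysates on a 3–8% Tris-acetate gel and blot for MUC5AC. Quantify the smear from about 500 kDa upward per microgram loaded. Bands at 100–200 kDa, MUC2 and MUC6 can all linger, so none is a substitute.

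5. Count round and elongated MUC5AC-positive cells separately, and stain for CK13 and MUC1 as supporting evidence. Elongated cells with these squamous markers may be losing goblet identity, though this is unproven.

6. Pass cultures only when mRNA is quantifiable, the smear is clear, and both hold up alongside storage and secretion from day 7 to day 14. Check day 0 too, since an early collapse can resemble a plateau. Expect failure on plastic without serum.

7. Set allowable declines from sister-culture variation and minimum levels from pilot donors, because evidence is sparse and no cutoffs are validated. These bulk assays cannot distinguish shutdown from overgrowth, and they do not assess stimulated secretion or progenitor grafts.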